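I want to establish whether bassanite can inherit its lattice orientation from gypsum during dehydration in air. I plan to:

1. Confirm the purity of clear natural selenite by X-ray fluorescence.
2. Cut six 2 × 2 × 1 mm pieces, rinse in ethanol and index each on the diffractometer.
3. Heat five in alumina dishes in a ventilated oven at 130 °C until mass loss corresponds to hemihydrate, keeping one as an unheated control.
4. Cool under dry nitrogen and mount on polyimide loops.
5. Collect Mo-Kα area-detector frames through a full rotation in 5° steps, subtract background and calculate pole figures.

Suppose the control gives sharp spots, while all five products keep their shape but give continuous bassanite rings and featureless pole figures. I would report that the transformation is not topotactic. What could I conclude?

Continuous rings describe how the crystallites are oriented when measured, whereas topotaxy concerns their relationship to the parent when they formed. The question is whether inherited alignment could have existed and then escaped detection.

Coarse sampling is an unlikely explanation. Five-degree steps could blur or miss sharp features, but would not turn a strongly aligned product into uniform rings. Absorption would likewise distort intensities without erasing strong texture. Cutting damage is largely excluded by indexing every piece. Soluble anhydrite might form in the oven and rehydrate during mounting, but it shares its chain framework with bassanite, so that conversion should largely preserve orientation.

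The heating step is harder to dismiss. A millimetre-thick crystal at 130 °C must expel three quarters of its water while its solid volume shrinks by roughly 30 percent. Escaping vapour and shrinkage can split cleavage planes and tilt initially aligned domains. Water trapped inside may also allow dissolution and fresh nucleation, producing random grains where a thin, freely drying flake would give aligned ones. Preserved shape argues against wholesale crumbling, but a porous aggregate can keep its outline despite internal reorganization. Cracking alone would probably leave arcs, so completely uniform rings suggest some unoriented growth as well. The unheated control experiences none of this, and five identically treated pieces would share the same history. Examining only the endpoint also leaves no surviving interface at which inheritance could be seen.

The supported conclusion is that these pieces retain no detectable bulk orientation after this treatment. Calling the transformation non-topotactic carries a substantial risk of a false negative, and it is fairly certain that these data cannot exclude inheritance in air. Before making the broader claim, add one experiment: slowly dehydrate a thin, indexed cleavage flake in air on the diffractometer, collecting frames while gypsum and the first bassanite coexist. A reproducible relationship between their lattices would demonstrate inheritance, even if it later disappeared.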